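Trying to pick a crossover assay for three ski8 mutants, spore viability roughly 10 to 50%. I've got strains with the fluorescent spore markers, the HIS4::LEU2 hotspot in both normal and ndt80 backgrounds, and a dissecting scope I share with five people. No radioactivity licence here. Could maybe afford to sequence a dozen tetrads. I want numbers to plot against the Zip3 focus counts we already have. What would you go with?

I'd use the fluorescent spore markers. They don't need the spores to germinate, so you avoid selecting for the meioses that went best, and they need neither radioactivity nor the dissecting scope. At 10 to 50% viability, collecting enough four-spore-viable tetrads by dissection would be miserable.

Sporulate wild type and all three mutants together, using the same medium and temperature as for the Zip3 spreads, since partial alleles can be temperature sensitive. Aim for three independent cultures each and 500 to 1,000 tetrads per culture, scored blind after two to three days. Brief sonication helps separate clumps, and single-colour controls will reveal bleed-through. Calculate Perkins map distances with standard errors, then plot them against mean Zip3 counts, both as percentages of wild type. If those counts came from a long ndt80 arrest, check them in NDT80 cells first, since extra time in prophase may let some weak alleles catch up more than others.

Record sporulation efficiency and tally abnormal marker patterns separately, because you are still selecting cells that make four spores. Nondisjunction can also mimic a nonparental ditype, which Perkins weights heavily, so use the three-colour configuration if you have it. Don't expect a proportional fit, as you are comparing one or two intervals with a genome-wide count. A second interval on another chromosome is the most useful addition.

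If a mutant makes too few tetrads, fall back on HIS4::LEU2, which samples the whole population. A Southern with a DIG-labelled probe and chemiluminescence avoids the licence problem, though it takes some optimising and weak bands are harder to quantify. Run about 2 µg of XhoI-digested DNA on 0.6% agarose, sampling at 0, 8, 10 and 24 hours for SK1. Use the normal background, because ndt80 cells arrest with unresolved joint molecules and make few crossovers.

I'd skip the sequencing for now. A dozen tetrads across four genotypes is only three each, all biased survivors, and you would need a polymorphic hybrid. It would be better spent later on one mutant if its crossovers and Zip3 counts clearly disagree.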